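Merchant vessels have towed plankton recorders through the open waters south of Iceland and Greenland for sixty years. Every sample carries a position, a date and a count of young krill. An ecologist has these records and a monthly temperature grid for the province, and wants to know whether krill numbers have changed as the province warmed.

After removing latitude and month effects, write temperature as T = constant + w × year + g × longitude. Ships determine where samples fall. If their mean longitude moves v degrees annually, substitution gives a sampled slope of w + g × v. Because w is only about 0.01–0.02°C per year, modest drift can cancel or reverse it.

Therefore regress gridded temperature on month, centered latitude and year twice. All cells and months give w, while those sampled, weighted like the krill data, give w plus the bias. Compare slopes and intervals before linking krill to provincial warming.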